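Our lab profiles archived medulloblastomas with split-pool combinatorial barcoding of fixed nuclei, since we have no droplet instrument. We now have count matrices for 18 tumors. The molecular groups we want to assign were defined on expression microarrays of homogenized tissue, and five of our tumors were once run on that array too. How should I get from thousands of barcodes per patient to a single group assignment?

Cell types differ in how readily they yield nuclei and how much RNA they hold, whatever the barcoding chemistry. A total over all barcodes is thus an unreliable imitation of a homogenate, and its normal cells can steer it toward arrays with similar admixture.

Classify each patient from the neoplastic nuclei. Combine markers with inferred chromosome gains and losses to separate them from normal cerebellar, vascular and immune nuclei, then add up their raw counts. Prepare an all-barcode total as a secondary profile.

Quantile-normalize both sets to the arrays' log-scale distribution, and correct gene-level platform effects without erasing biological differences. Keep the genes that defined the groups, filling missing ones with the mean of about 15 nearest arrays by cosine distance. Apply the reference's centering, project into its fixed embedding, and read the neighboring labels, favoring the neoplastic result.

Results vary between labs, and this default needs validation in medulloblastoma. Test both profiles against your five array pairs, and check group markers and centroid correlations.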